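Free Venus can look like a protein bound at replication forks

When you count faint foci in live bacteria to test whether a low-copy protein binds the replisome, it is natural to assume that free molecules blur away and that untagged cells define the background. Yet in growing E. coli at 30°C, unfused Venus expressed from the recG or rep promoter gives apparently immobile foci in about 30% of cells, while untagged cells give under 1%. This happens with 40 ms exposures every 200 ms and manual scoring that calls spots stable if they stay within one pixel in three of four frames.

These foci come from expressing the fluorophore and do not need RecG or Rep. Why they appear immobile is unknown. Their positions look fork-like, but the midcell and quarter-cell windows cover about 80% of the nucleoid, so chance alone puts most spots there.

Use a fluorophore-only strain as your baseline. Delete the target's coding sequence from the fusion, keeping the same transcription and translation signals. For Venus-RecG and Venus-Rep, this shrinks an apparent excess of about 35 percentage points to about five, comparable to replicate variation. Untagged cells remain the right control for autofluorescence.

Make this control for each target, because 30% is not a fixed floor. The Venus-RecO fusion gives stable foci in only about a tenth of cells. Don't assume that other species, fluorophores, microscopes or automated tracking share the background or escape it.

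Washed stationary-phase cells kept in salts work for testing replication dependence. Count stable and transient foci separately. Tagged DnaX and HolD give stable foci in over half of growing cells but about a quarter of non-growing cells. Venus-PriA stays high in both, possibly through slow diffusion or nonspecific DNA binding, which leaves its fork binding unresolved.

Replisome subunits of known stoichiometry work for setting a detection limit. Under these conditions, DnaX and HolD, at three and four copies, are detected, while single-copy HolA is not. Fewer copies or brief visits can therefore go unseen.

Results differ between labs, so check this on your own setup. Image untagged cells, your fusion and the fluorophore-only strain with identical settings, and score them blind in at least three experiments. Confirm that the control is about as bright as the fusion, since a mismatch could hide or mimic binding.

Infer fork binding only if the fusion exceeds both the fluorophore-only and non-replicating controls by more than replicate variation. If it does not exceed the fluorophore alone, report that binding was not detected at your calibrated limit.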